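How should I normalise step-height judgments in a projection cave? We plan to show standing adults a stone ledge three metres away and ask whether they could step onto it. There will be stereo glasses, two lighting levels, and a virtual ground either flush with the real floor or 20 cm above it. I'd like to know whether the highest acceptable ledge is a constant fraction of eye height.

Best answer: You are altering the very reference you intend to divide by, so you need to know how much it alters for the participant. Surroundings can influence where a reference seems to be, and a fraction built on its nominal position carries that error.

For doorway judgments in displayed rooms, perceived eye level can be far off the vanishing point, in either direction, and can creep upward when the floor does. There's no established explanation, so treat this as a possibility to test in your cave. If it carries over, taking 20 cm off standing eye height would exaggerate the experienced change. Your fraction would increase on the raised ground, and you might discard a constancy that really holds.

Get a subjective height from each person for all four combinations of ground and lighting. After the main task, with stance unchanged and one fixed ledge, draw a thin horizontal line at the ledge's distance and have them bring it to eye level. Average six to ten settings, half descending and half ascending, with scenes randomised. Read off its height above that condition's virtual ground.

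Then report the ledge threshold over this height next to the threshold over geometric height, with confidence intervals. If people scale to experienced eye height, the first should hold steady.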